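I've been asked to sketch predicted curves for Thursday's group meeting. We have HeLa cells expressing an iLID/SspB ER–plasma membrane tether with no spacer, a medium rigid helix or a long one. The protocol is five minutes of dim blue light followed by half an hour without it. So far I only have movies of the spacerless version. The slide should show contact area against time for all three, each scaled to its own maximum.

My first impulse is to overlay the decays, since the photoswitch is the same. But what I'm plotting is the disassembly of a whole contact, which takes minutes, well beyond iLID's own relaxation. Arguing that a short tether concentrates the partners and holds longer fails too, because the order runs the other way.

I'll draw the long helix rising first, falling last and ending highest, with the medium one in between. Scaling to the peak won't erase those differences. The long version should also make broad islands instead of small puncta, in similar numbers. Perhaps extra reach engages more tethers, though that is unproven.

I'll label the separation between curves as schematic until we measure it. For that, I need cells matched for expression and light, with contacts segmented in the plasma membrane channel. I'll fit each decay to A(t) = P + (A_peak − P)exp(−k_off·t), letting the plateau P float. Both ln2/k_off and the fraction left above baseline A₀, (P − A₀)/(A_peak − A₀), should increase with helix length.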